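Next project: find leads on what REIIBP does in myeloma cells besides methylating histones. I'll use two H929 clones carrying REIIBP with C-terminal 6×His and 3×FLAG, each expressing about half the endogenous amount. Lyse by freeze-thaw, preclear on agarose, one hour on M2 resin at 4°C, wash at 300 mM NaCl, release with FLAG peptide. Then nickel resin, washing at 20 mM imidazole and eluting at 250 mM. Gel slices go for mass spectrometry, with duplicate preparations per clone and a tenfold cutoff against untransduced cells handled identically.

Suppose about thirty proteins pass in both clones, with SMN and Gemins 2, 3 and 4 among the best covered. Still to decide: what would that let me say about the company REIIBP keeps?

The purification materials have binding preferences of their own. Agarose adsorbs sticky proteins, M2 antibody captures some endogenous proteins, notably PRMT5 and its partners, and nickel binds histidine-rich proteins. PRMT5 handles Sm proteins upstream of SMN, so this background is relevant. However, it would also appear in untransduced cells, and a contaminant must survive peptide elution, a second resin and the tenfold cutoff. Resin binding is therefore an unlikely explanation for well-covered SMN and Gemins in both clones.

The untransduced control cannot reveal binding caused by the tagged protein itself. The acidic 3×FLAG tag could attract basic proteins, but 300 mM salt weakens such contacts, and the short tags would have to retain a whole complex while also being available to each resin. Excess bait is similarly unconvincing, because total REIIBP rises only to about 1.5 times normal. Neither is likely to account for the result.

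Lysis and washing place the more useful limit on interpretation. Freeze-thaw mixes compartments, and without nuclease, RNA can bridge proteins, which is plausible for a complex that assembles ribonucleoproteins. Gemins can also arrive through SMN without touching REIIBP. Conversely, tightly chromatin-bound material may stay in the pellet, while salt and two purification steps remove weak partners. These effects leave directness and completeness open, without undermining the enrichment.

The result would support saying that REIIBP, expressed near its natural level, reproducibly co-purifies with the SMN complex in H929 extracts. Recovering four members makes that a strong lead towards snRNP assembly and RNA splicing, with the remaining proteins as further candidates. It would not establish direct binding or a role in splicing. The natural next step is reciprocal immunoprecipitation of endogenous SMN from parental cells, with and without nuclease, identifying REIIBP by size to distinguish it from longer MMSET isoforms.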